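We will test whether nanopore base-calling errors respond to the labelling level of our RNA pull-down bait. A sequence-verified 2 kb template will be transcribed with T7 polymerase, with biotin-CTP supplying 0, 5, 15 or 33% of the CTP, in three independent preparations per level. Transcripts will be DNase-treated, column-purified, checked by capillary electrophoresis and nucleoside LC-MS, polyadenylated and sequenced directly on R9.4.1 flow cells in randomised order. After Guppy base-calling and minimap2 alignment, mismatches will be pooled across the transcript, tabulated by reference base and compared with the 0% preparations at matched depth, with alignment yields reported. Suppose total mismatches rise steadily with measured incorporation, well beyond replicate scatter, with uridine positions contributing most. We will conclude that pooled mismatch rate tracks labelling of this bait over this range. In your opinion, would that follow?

The result that invites doubt is that uridine positions contribute most when the label is on cytidine. However, an R9.4.1 pore senses about five bases at once, and a bulky biotin linker can disturb both the current and the movement through the motor. Errors can therefore land on neighbouring bases, and the base-caller already tends to confuse U with C. An excess at uridines is compatible with cytidine labelling, and your pooled measure does not depend on locating the modified bases.

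The effect hardest to see would be selective loss. Heavily labelled molecules may stall, fail quality filtering or align poorly, so the reads could carry less biotin than the bulk RNA measured by LC-MS. Alignment yields reveal only part of this, since molecules that never produce reads are not counted. Such losses would most plausibly flatten the relationship, however, and are unlikely to create a steady rise. They would matter more if you were claiming an error rate per biotin or estimating the labelling of individual molecules.

Another possibility is that biotin-CTP makes T7 polymerase less accurate, so that some mismatches are true substitutions. Polymerase errors are ordinarily orders of magnitude rarer than direct RNA base-calling errors, so fidelity would have to collapse to explain the trend. Even then, mismatches would still track labelling. Truncated transcripts could shift coverage towards error-prone sequence, but capillary electrophoresis should expose substantial truncation. The verified template and unlabelled preparations account for fixed sequence effects, while independent preparations run in random order make flow cell variation an unlikely explanation. Measuring incorporation directly also avoids assuming that the polymerase accepts both forms of CTP equally.

Yes, I think your conclusion would follow, and I would go ahead as planned. I am quite confident that the risk of a spurious trend is low, because you claim only that pooled mismatch rate tracks labelling for this bait over the tested range, and none of these alternatives offers a convincing way to undermine that.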